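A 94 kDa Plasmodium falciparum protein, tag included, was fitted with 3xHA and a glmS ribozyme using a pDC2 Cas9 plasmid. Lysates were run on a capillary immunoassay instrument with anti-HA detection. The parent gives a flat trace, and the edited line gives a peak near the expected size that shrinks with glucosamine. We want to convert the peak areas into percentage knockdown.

Peak area sums all unresolved HA-bearing proteins. This plasmid's Cas9 can carry 3xHA and outlast selection, appearing near 168 kDa and, presumably as a fragment, near 95 kDa.

With target signal T, fragment signal F and true knockdown k, the area falls from T + F to (1 − k)T + F. Therefore:

Apparent knockdown = kT/(T + F).

Equal signals halve the estimate. The parent lacks Cas9 and cannot reveal F, so run a line expressing HA-Cas9 alone, confirming its 168 kDa peak. If it also peaks at the target's position, remeasure with a target-specific antibody.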